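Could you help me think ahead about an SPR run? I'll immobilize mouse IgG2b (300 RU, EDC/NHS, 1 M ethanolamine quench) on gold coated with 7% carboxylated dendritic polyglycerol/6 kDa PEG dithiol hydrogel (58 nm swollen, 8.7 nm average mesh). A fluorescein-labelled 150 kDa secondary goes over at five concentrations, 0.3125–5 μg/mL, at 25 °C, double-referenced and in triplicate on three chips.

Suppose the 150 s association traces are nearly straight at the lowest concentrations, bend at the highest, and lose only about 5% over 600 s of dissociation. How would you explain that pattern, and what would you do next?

The signal begins with 300 RU of IgG2b, some of which will have epitopes hidden by coupling. An IgG is roughly 10–11 nm across, so an 8.7 nm mesh probably favours attachment near the surface and in larger pores. The secondary is the same size and should reach much the same places. It arrives at about 2.1–33 nM, and most flows to waste. SPR registers the retained mass, to which fluorescein adds little.

Slow passage through the gel could straighten association and prolong dissociation through rebinding. However, free diffusion across 58 nm takes roughly 0.1 ms. With only a few hundred RU of sites consuming antibody, permeability would have to fall roughly a thousandfold to control binding. That could happen deep in the gel, but little ligand is likely to be there. Delivery from solution should also keep up at a brisk flow.

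Ordinary kinetics already explains the shapes. For an illustrative association constant of 3 × 10⁵ M⁻¹ s⁻¹, the time constant is about 1,400 s at the lowest concentration and 100 s at the highest. A 150 s injection therefore looks straight at one end of the series and curved at the other.

Once bound, the secondary can attach its second arm, so releasing one arm need not remove any mass. A 5% loss over 600 s gives an apparent off-rate of about 9 × 10⁻⁵ s⁻¹, which may be much slower than that of a single site.

The likeliest explanation is tight, probably avidity-assisted binding that has not reached equilibrium. Next, extend association to about 600 s, add a higher concentration to define capacity, and follow dissociation for 30–60 minutes so that decay clearly exceeds drift. Confirm regeneration or use single-cycle injections, fit globally, and report apparent constants. A Fab is needed only if single-site affinity is the goal.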